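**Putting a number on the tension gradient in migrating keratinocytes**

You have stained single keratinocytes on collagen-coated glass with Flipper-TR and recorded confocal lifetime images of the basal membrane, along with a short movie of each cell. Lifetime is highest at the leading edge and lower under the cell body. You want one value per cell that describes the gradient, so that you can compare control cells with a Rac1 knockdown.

The usual approach is to subtract an interior region from a region on the leading edge, but this can roughly double the gradient or create one where none exists. On glass, the outer 1–2 µm reads high even at retracting or actin-arrested edges. The likely reason is that the optical section there includes unadhered membrane, which reads about 0.25 ns above adhered membrane. The protrusion-driven gradient totals only about 0.2 ns. It is a roughly linear decline over 10 µm or more, so measure it beyond the rim.

1. Use edge motion in the movies to define front and rear sectors. Do not rely on the cell's long axis.
2. In each sector, average lifetime in 0.5 µm bins of distance d from the nearest edge.
3. Pool the rear profiles and take the distance at which they flatten as the rim width. Discard that width at both ends, starting with 2–3 µm.
4. Fit τ(d) = a − G·d to each front profile, from the cutoff to 10–12 µm. Stop earlier if the pooled profiles flatten, and use one window for control and knockdown.
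5. Report G in ns/µm. Expect roughly 0.01–0.02 in persistently migrating cells.

These windows have not been benchmarked, so check them. The rear slope over the same window should be near zero, and moving the cutoff 1 µm inward should barely change G. Arresting actin with 20 µM Y-27632, 5 µM latrunculin B and 8 µM jasplakinolide should remove the long decline and leave the rim.

If you want front–rear asymmetry instead, subtract the means of matched 10 µm deep regions at the two ends, so that their rims approximately cancel. Either correction is approximate, because thin lamellipodia may mix upper and lower membrane farther inward.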